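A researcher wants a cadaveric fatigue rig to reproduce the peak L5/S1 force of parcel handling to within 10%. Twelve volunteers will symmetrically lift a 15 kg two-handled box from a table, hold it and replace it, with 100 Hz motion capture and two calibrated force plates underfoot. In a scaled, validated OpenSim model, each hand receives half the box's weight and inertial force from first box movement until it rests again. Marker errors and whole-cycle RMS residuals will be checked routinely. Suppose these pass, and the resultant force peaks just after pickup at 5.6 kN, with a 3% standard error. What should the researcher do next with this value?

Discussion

The tolerance is about 560 N, while the standard error is about 170 N. Sampling uncertainty therefore fits within the target, but it says nothing about a bias shared by all twelve volunteers. The task is to find any assumption capable of shifting the peak by several hundred newtons.

Dividing the load equally between the hands is reasonable for a symmetric lift with two handles. Recording at 100 Hz is ample for voluntary lifting, and scaling, validation and marker checks give reasonable support to the model's geometry. None of these calls for further work.

The timing of the hand load is less secure. First movement need not mean that the box has left the table, since it may slide or rock onto an edge. During that interval the model assigns the hands weight that the table still carries. The box weighs 147 N, so at an assumed reach of 0.5 m and an extensor lever arm of 0.05 m, it contributes roughly 1.5 kN to spinal load. Misassigning half would add about 0.75 kN, exceeding the tolerance. The peak falls just where this could happen, and a brief force imbalance would barely affect a whole-cycle RMS residual.

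The error may nevertheless be small. After a clean vertical pickup, the full load arrives almost immediately in the same posture. It matters chiefly if volunteers draw the box closer or straighten up before it clears, because the model then combines full weight with a reach at which nobody supported it.

The researcher should hold 5.6 kN as provisional and make one check using the existing recordings. Around pickup, compare the summed vertical plate force with that required to support and accelerate body plus box; a shortfall reveals table support. If the peak occurs after that shortfall disappears, use 5.6 kN. Otherwise, recompute those frames with hand forces inferred from the plates and program the corrected peak. Overestimation is a credible risk, far from certain, and worth resolving before fatiguing irreplaceable specimens.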